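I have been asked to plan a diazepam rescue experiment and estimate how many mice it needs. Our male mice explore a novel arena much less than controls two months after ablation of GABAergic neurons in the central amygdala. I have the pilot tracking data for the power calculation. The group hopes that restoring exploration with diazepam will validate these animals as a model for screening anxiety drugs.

Low exploration after this lesion can be ictal or postictal, because the mice can become epileptic and novelty appears to provoke attacks. Diazepam also suppresses seizures, so a rescue would not establish anxiety. Before calculating numbers, I need synchronized video-EEG in lesioned and control mice at home, during transfer and throughout the arena test. I will mark each seizure through to EEG recovery and estimate the deficit with and without those periods. The drug experiment needs the same recording, and even a remaining deficit could reflect chronic epilepsy.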